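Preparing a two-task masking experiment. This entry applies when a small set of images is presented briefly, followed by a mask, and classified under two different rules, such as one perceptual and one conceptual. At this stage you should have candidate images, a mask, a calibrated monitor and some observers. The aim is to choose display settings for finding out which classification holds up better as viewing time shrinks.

1. Pilot present/absent detection for every image, with half the trials blank, a jittered mask and delays spanning chance to ceiling. Identical settings and pooled accuracy can conceal images that the mask hides especially well.
2. Compute d′ = z(hit rate) − z(false-alarm rate) per observer, image and delay, with bootstrapped intervals. Compare at middle delays, because extremes compress differences.
3. Check whether the poorly detected images share an answer under either rule. If so, seeing nothing signals that answer and inflates that task's score.
4. Change individual contrasts, the mask or the images until detection is similar, then retest. This step matters most, because it removes the clue. For equally frequent categories seen with probabilities a and b, the remaining gain is at most |b − a|/4, which should be well below your expected effect.
5. Fix each image's settings across tasks, at common delays avoiding floor and ceiling, so that only the rule changes.
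6. Keep a detection block and review errors by image. Matching is largely untested, and it does not equate the features that each rule requires.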